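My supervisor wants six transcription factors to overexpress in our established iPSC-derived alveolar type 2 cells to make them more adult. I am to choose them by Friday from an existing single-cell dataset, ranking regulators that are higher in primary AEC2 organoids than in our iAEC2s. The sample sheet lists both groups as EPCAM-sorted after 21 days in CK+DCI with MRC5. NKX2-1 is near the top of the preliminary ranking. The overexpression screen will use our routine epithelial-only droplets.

The sequenced iAEC2s were grown with MRC5, unlike the cells we will screen. Those fibroblasts support primary organoids but pull down NKX2-1 and SFTPC in iAEC2s inside a week, diverting some into a KRT17-positive transitional state. My ranking may therefore mix immaturity with a coculture response, and we could spend months restoring factors our routine cells already express.

I will first look for SFTPC-low, KRT5-negative cells expressing KRT17, KRT8 and CLDN4. However, no regression can recover a feeder-free sample that was never collected. The effect is known from just one line, so I will also run a seven-day test with and without feeders, measuring SFTPC, KRT17 and NKX2-1.

On Friday I will propose a new capture before we order constructs. It needs primary cocultures started about three weeks ahead, feeder-free iAEC2s started about one week ahead to reach similar confluence in CK+DCI, and uncultured cells from the same donors. I will then rank regulators within cell cycle phases. Even those will remain candidates, since feeder exposure and culture length still differ.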